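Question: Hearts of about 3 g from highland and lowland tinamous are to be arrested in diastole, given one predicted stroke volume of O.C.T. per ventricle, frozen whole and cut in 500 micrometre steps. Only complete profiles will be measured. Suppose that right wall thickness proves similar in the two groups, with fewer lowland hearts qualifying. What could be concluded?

Model answer: Specimens qualify only after being frozen around a liquid, so preparation may decide which get measured. An aqueous core grows as it freezes and can break a hardening shell, plausibly breaking thin shells first.

If lowland birds have thinner right walls, their thinnest may have torn and been excluded. That would raise the lowland mean and conceal a real difference. The result therefore cannot show that the populations are alike, and the exclusions alone cannot show that they differ.

One stroke volume sounds cautious, but it can rupture a small bird's right ventricle during freezing, probably by this expansion. The work should be repeated with half the predicted volume: 0.5 × 0.175 × M^1.05 mL, with heart mass M in grams, or about 0.28 mL per ventricle here. Confirm on spares from both populations that walls stay whole and cavities open, then use the same fraction throughout.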